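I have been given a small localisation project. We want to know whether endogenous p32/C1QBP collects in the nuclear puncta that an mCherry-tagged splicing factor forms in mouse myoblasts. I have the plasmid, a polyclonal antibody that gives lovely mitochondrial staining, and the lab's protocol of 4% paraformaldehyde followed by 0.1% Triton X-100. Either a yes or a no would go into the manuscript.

The "no" is the answer I could get wrong. A p32 antibody can recognise nucleoplasmic protein and cytoplasmic clumps yet overlook nuclear puncta full of it. The evidence is narrow and the mechanism unsettled, so I will test ours in the first run. Staining mCherry would not settle it, since p32 could be masked in a perfectly penetrable punctum.

Full-length p32 should head for mitochondria, so I will remove roughly the first 75 residues and put GFP on the N-terminus, checking that the epitopes remain. Extra coverslips get this fusion, alone or with the splicing factor. Everything gets the same p32 staining and a far-red secondary.

After confirming that diffuse fusion stains, I will pick puncta by GFP, including those in faint cells, and compare background-corrected punctum-to-nucleoplasm ratios in both channels. Endogenous p32 gets its own exposure.

Matching enrichment in the splicing factor's puncta would let me report a negative as "no detectable enrichment". Unstained green puncta, or no fusion there, would leave it unresolved. The fusion itself cannot prove endogenous recruitment.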